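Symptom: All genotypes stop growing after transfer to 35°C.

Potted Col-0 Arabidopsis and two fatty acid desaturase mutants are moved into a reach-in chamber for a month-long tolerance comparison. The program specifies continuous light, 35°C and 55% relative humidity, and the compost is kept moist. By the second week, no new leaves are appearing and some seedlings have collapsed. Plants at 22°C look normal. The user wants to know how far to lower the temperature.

Likely cause: The air is too dry for prolonged growth at this temperature. Its vapor pressure deficit is about 2.5 kPa, and seedlings probably lose water faster than their roots deliver it, however moist the compost. Simply cooling the chamber could lead you to underestimate their tolerance by perhaps 4°C.

Remedy: Keep 35°C and raise relative humidity to at least 80%, which brings the deficit down to about 1.1 kPa. Verify this at plant height with the chamber hot. If it falls short, fit a humidifier or vented covers and measure the temperature again. Start fresh seedlings for seven days at 17°C, transfer them, and maintain the humidity for the whole month. Controls at 22°C and 60% will experience a similar deficit.

Confirmation: Wild type should keep producing leaves, as it can up to about 36°C in humid air. Sterility is expected. The 80% minimum has no published humidity series behind it, so compare humid and original conditions at the same temperature. Call a mutant heat sensitive only if it still lags while wild type grows.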